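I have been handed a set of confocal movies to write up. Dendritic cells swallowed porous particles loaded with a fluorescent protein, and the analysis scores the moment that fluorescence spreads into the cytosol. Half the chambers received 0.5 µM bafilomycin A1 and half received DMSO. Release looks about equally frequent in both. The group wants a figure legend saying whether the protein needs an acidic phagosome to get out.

No channel in these movies reports pH. Even this dose can leave enough acidity to trigger release, so for now I can say at most that strong acidification is not required. I need to image matching pHrodo particles throughout, comparing treated cells with their own starting signal and with DMSO. I will also score release with ammonium chloride continuously present, at the lowest dose that flattens that signal. If only the base blocks release, mild acidity may matter. Findings differ between labs, so I must check our cells.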